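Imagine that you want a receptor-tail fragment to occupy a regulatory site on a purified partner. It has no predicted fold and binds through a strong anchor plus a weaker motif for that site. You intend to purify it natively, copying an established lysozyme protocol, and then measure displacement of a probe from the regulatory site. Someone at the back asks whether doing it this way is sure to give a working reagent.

It is the right plan, but the displacement measurement is what tells you that it worked. Consider where the advice comes from. For His-TAT-NOS1AP[400–506], native purification gives a competition constant near 1 µM at the nNOS PDZ pocket. A denaturing protocol gives material about thirtyfold weaker there, although it still binds nNOS quite well. That fragment probably needs local structure to present both motifs at once. The advantage belongs to the complete protocol, however, so copy yours faithfully before you start swapping buffers.

Your receptor tail is a different protein, and native handling cannot promise that its weaker motif will compete well. Measure the probe's dissociation constant with the partner batch you will use. Then titrate your fragment into a fixed mixture of probe and partner, and fit the competition constant. Don't borrow 1 µM as your pass mark, and don't diagnose damage just because your constant exceeds the overall dissociation constant. Keep native aliquots as your reference, and accept a batch when it occupies the site at your working concentration.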